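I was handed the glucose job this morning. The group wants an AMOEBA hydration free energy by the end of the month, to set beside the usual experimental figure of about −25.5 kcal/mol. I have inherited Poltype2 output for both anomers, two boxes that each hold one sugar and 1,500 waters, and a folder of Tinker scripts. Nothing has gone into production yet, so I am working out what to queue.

I could submit these files as they are, but the standard workflow may have shrunk the hydroxyl oxygen quadrupoles to 0.6–0.7. That correction was tuned for small alcohols. Here it would weaken hydrogen bonds at five hydroxyls and leave my answer some 4–6 kcal/mol short of the reference in magnitude, however long I sampled.

So the parameters come first. I'll confirm they came from grid-based distributed multipole analysis and compare them with the gas-phase values. If I find a factor of 0.7, I'll divide all affected quadrupole components by 0.7. The hydrogens get no scaling either.

For each anomer I need three replicates. I'll take the free energy of turning off electrostatics in vacuum, subtract those of turning off electrostatics and van der Waals interactions in water, and weight the results 36% α and 64% β.

Glucose barely evaporates, so the reference itself is shaky. I'll also look for about 11 hydrogen bonds to water, using 3.5 Å and angles above 145°. I'll label the files for dilute use, since full quadrupoles make already sluggish diffusion worse in syrups.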